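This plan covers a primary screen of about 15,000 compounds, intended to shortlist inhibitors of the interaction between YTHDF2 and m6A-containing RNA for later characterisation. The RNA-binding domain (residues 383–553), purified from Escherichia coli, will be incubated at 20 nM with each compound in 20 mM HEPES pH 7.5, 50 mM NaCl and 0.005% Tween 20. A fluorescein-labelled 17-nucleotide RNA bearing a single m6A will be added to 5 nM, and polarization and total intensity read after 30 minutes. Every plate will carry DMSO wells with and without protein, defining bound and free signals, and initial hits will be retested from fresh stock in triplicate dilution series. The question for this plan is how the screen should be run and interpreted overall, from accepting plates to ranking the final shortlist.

Your final number reflects how much fluorescein is tumbling slowly, so it helps to follow the probe from tube to detector. On entering the well, it can bind YTHDF2, stay free, stick to plastic or be cut by nuclease carried over from E. coli. Tween limits sticking, but weak binding or cleavage would shrink your window. Low salt favours binding, and a serious loss would show in your controls. A pilot protein titration, stable signal over the reading period and competition by unlabelled m6A RNA will confirm that 20 nM is enough.

Next, the probe meets protein already exposed to compound. It may remain free because the pocket is occupied, because the protein has aggregated or reacted, or because the compound binds RNA. These alternatives could account for an appreciable share of hits and would repeat from fresh stock. They affect which hits you pursue, but do not undermine a shortlist intended for characterisation.

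Finally, the probe's light joins any compound fluorescence or scatter. Among 15,000 compounds, some will rival 5 nM fluorescein, but interference large enough to fake a strong hit should generally show in your total intensity reading.

I would run the screen as planned. Match DMSO throughout, accept plates with Z′ of at least 0.5 and no marked spatial drift, and express inhibition between each plate's bound and free controls. Call hits beyond three robust standard deviations of the sample wells, with a practical floor of around 30–50%. Flag intensity changes beyond roughly 20–30% and polarization well below the free probe. Rank retested compounds by IC50, favouring complete curves, sensible slopes, steady intensity and support from related structures, and demote steep curves or precipitating compounds. Then take the leaders into higher-detergent, probe-only and unrelated RNA-binding protein controls, followed by a direct binding assay, before calling them specific YTHDF2 inhibitors.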